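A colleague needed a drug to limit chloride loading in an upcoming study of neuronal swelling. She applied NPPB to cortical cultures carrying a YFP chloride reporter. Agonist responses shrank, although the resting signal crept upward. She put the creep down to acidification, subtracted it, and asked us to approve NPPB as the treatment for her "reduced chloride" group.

That label could be backward, which would undermine the swelling comparison. NPPB can depolarize neurons enough to bring chloride in through whatever remains open, so treated cells may start with more chloride.

Before approving, we need NPPB reapplied with bath chloride lowered to about 8 mM using gluconate. If the creep disappears, influx is likely. If it survives, suspect pH or optics. Include a pH dye, because the substitution can shift pH too. She should also measure voltage in current clamp during NPPB alone. Depolarization would support this explanation without proving it.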